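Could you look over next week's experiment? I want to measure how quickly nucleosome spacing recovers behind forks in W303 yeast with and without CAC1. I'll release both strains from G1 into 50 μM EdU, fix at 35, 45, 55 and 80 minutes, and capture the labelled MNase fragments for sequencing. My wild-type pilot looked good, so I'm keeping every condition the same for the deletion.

Matching the conditions won't make this fair. That dose can trigger the checkpoint and badly disrupt replication in cac1Δ, and later harvests won't remove the stress.

Replace EdU with an isotope shift in both strains. Make their DNA fully heavy with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Apply alpha factor for 90 minutes in heavy medium and 60 in light, then release into light medium at 23°C. Fix your time points, digest with MNase and separate the purified DNA on CsCl gradients. Sequence the heavy-light (replicated) and heavy-heavy (unreplicated) fractions, and compare their spacing after checking that forks advanced similarly in both strains.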